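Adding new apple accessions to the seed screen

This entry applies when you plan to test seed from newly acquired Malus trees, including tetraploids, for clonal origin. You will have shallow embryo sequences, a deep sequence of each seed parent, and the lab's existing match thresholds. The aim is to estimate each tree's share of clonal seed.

Sequence two 3X replicates of every seed parent alongside her embryos.

1. Score them against her deep library, because some tetraploid apples mismatch their own DNA enough to make clones appear outcrossed.
2. Compare them with other mothers' replicates, since ploidy and kit won't identify affected trees. Keep the existing thresholds if they agree.
3. If both fall well short, check identity, mapping and calling to exclude mistakes. Give a persistently low tree her own baseline.
4. Hold her results until cytometry or deeper genotyping supports them, because relaxed thresholds may still misclassify embryos.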